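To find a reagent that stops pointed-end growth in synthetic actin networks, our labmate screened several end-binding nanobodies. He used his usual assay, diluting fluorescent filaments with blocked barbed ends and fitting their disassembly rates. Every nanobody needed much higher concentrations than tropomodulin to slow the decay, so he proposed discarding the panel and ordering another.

Discarding them now could throw away an excellent growth blocker. His screen measured subunit departure, and inhibiting arrival can require roughly a hundred times less protein. Whether nanobodies behave this way is uncertain, since the evidence comes from one capper family.

He should grow barbed-end-capped seeds in 2 µM actin (8% pyrene-labeled), titrating each nanobody and tropomodulin from low nanomolar through micromolar levels. He can then plot initial slopes relative to untreated seeds and choose reagents that inhibit deeply with low midpoints. The disassembly ranking should be reported separately.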